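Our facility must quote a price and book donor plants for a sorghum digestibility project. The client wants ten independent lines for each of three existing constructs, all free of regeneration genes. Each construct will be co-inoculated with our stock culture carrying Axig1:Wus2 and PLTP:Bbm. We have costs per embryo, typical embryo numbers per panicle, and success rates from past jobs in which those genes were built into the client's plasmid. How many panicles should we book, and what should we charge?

Both answers follow from r, the number of independent, morphogene-free events per embryo. Infecting N embryos yields about N × r lines, so N = lines required ÷ r.

Your historical r came from cells that made their own WUS protein. In this job, each acceptable line begins as a cell without the Wus2 construct, stimulated by a neighbour that has it. Weak Axig1 may supply too little for that. As r approaches zero, N grows without limit, and no contingency covers the cost.

First, therefore, budget for a helper in which strong PLTP drives both Wus2 and Bbm. Then take r as roughly 0.10, which already allows for discarded escapes, morphogene carriers and duplicate plants. Thirty lines require 30 ÷ 0.10 = 300 embryos, or 600 with a twofold margin.

Book 600 divided by your usable embryos per panicle. Charge for 600 embryos, plus the new helper, PCR screening and junction analysis.

Make the quote conditional on a first batch. The promoter explanation is not firmly established, and these constructs may yield less, so measure r for each and recalculate.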